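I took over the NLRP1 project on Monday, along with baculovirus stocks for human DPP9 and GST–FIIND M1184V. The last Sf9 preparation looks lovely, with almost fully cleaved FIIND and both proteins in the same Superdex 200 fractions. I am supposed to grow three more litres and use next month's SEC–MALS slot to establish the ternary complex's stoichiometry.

I should add a SUMO–UPA virus before scaling up, placing SUMO right against residue 1213 so the cells produce free UPA with its authentic N-terminus. However thoroughly M1184V cleaves, its halves cling together and release too little UPA. Those attractive fractions probably contain a micromolar binary complex that would shed FIIND during SEC–MALS and read as DPP9 dimer, about 200 kDa.

Other groups have had mixed outcomes, so one flask will omit the new virus. I'm looking for a separately fitted leading peak of 250–265 kDa that this control lacks.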